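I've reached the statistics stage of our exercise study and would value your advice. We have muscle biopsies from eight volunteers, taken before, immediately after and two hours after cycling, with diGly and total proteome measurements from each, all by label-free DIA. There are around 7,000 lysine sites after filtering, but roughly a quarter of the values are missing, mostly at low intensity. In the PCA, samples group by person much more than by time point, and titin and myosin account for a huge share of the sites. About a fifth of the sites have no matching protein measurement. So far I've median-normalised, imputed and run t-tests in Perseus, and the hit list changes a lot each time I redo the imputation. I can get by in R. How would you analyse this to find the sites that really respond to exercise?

I would drop the imputation and fit a linear model in limma with volunteer as a blocking factor. Random imputation explains your shifting hit list, and grouping by person is normal for human muscle and is what the paired design handles.

1. Start from unimputed log2 intensities. Check site counts, missingness and haemoglobin per sample to spot poor enrichments or bloody biopsies.

2. For each comparison, keep sites measured at both time points in at least five volunteers.

3. Calculate normalisation medians from sites seen in nearly every sample, leaving out titin and myosins so they cannot set the baseline. Keep them in for testing, and check that MA plots centre on zero.

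4. Fit ~ 0 + time + volunteer, contrast each later time with baseline, and use eBayes(trend = TRUE, robust = TRUE). Limma tolerates missing values. Call hits at 5% Benjamini-Hochberg FDR.

5. Run the same model on the proteome, then on site minus protein log2 values where available. Keep the unadjusted analysis as primary, since most protein levels barely move in two hours and subtraction adds noise. The unmatched fifth stays in, flagged as unadjusted.

6. List sites that appear or disappear separately, for example those absent at baseline but present afterwards in at least six people. Inspect their chromatograms, because step 2 could discard your strongest responders.

7. Plot each hit as eight connected lines and refit leaving out one volunteer at a time. Trust sites that keep their effect size and move the same way in most people.

To see the exercise effect in a PCA, remove volunteer with removeBatchEffect, for plotting only. For pathway analysis, count each protein once against your detected diGly proteins, or titin will dominate.

MSstatsPTM is a good alternative if protein adjustment is central, since it carries through the uncertainty in both measurements. When writing up, remember that diGly also marks NEDD8 sites, particularly on cullins.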